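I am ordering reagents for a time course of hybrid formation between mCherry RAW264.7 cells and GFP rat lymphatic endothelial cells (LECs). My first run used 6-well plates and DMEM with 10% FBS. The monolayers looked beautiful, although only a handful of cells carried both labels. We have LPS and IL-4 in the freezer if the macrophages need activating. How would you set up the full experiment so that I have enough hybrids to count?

The change that will help most is removing the FBS once the cells have attached. In 10% serum these cells barely fuse, whereas five days without it can leave around 30% of LEC-labeled cells double-positive. Withdrawal may imitate tissue stress, though that explanation is unproven. Leave the LPS and IL-4 in the freezer, since RAW264.7 cells need no stimulation to fuse.

1. Make fusion medium by dissolving 1 g of low-endotoxin, fatty-acid-free BSA per 100 mL of low-glucose DMEM, and filter-sterilize it. Omit serum and endothelial growth factors.
2. Put 50,000 macrophages and 125,000 LECs into each well in 2.5 mL of DMEM with 5% FBS, adjusting the density until cells touch. For imaging, also seed slides coated with 0.2% gelatin.
3. The following day, give three washes of DPBS lacking calcium and magnesium, then add fusion medium. This is day zero.
4. Stay serum-free through day five, collecting separate wells each day. There is no established feeding schedule. Should the medium turn yellow, exchange part of it for fusion medium across all serum-free wells.
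5. Select live single cells, divide the double-positive count by the total GFP-positive count, and multiply by 100.

Your original 10% FBS condition now becomes the negative control. As a further check, treat some serum-free wells with the TLR4 inhibitor TAK-242 at 10 µM, which should remove about three quarters of the signal.

Your monolayers may look less healthy this time. Starvation can kill LECs, and a macrophage that swallows one will score as double-positive. Follow viability in each cell type starved alone, and pool monocultures at harvest to find the background. On the slides, accept a cell as a hybrid only if both colors fill its cytoplasm and it holds multiple intact nuclei. Your final curve will show how well the cells can fuse under stress, which does not tell you how often they do so in an animal.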